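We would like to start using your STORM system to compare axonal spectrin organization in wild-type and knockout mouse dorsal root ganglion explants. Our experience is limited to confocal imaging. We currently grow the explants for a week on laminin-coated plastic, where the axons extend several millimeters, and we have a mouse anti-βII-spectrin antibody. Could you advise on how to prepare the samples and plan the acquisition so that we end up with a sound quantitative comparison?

The main change is to move from plastic to glass, since STORM needs an oil objective and very low background. I'd start with a wild-type pilot before committing knockout tissue.

1. Grow explants on #1.5H coverslips or glass-bottom dishes, checking that they fit the stage holder. Coat with 0.1 mg/ml poly-D-lysine, then 10 µg/ml laminin. Explants detach more easily from glass, so let them attach in minimal medium and exchange liquids gently.

2. Culture littermates side by side for your usual week. Fix in warm 4% PFA with 4% sucrose for 15 minutes, permeabilize in 0.1% Triton for 10 minutes, and block in 3% BSA.

3. Check your antibody's epitope. C-terminal antibodies such as BD clone 42 give clear 190 nm bands. Start at 1:100 overnight at 4°C, followed by Alexa 647 anti-mouse at 1:500. Add rabbit anti-βIII-tubulin in 488, and include a no-primary control.

4. Postfix for 10 minutes and store in PBS at 4°C, without mounting medium. Check by confocal for bright, continuous staining, and image within about a week.

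5. Choose single axons lying flat on the glass, using the tubulin channel and coded samples. Sample at a fixed distal position, starting about 3 mm from the explant and staying at least 40 µm behind the tip, because proximal DRG axons may be poorly periodic even when healthy. That pattern is not firmly established, so compare near and far positions in your pilot. If knockout axons are shorter, also compare at matched fractions of their length.

6. Image in fresh glucose oxidase, catalase and MEA buffer with near-TIRF illumination, collecting 30,000 to 50,000 frames at 15 to 20 ms. Alternate genotypes, keep settings identical, and replace buffer every hour or two. Allow about 20 minutes per field.

7. After drift correction, measure spacing and autocorrelation amplitude on straight 2 µm segments. Aim for 15 to 20 axons per animal and at least three or four animals per genotype, with the animal as the replicate.

Record confocal intensity and the fraction of axon length with spectrin too, because less spectrin can masquerade as poorer organization. If the explants give only bundles, dissociated cultures will provide more isolated axons.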